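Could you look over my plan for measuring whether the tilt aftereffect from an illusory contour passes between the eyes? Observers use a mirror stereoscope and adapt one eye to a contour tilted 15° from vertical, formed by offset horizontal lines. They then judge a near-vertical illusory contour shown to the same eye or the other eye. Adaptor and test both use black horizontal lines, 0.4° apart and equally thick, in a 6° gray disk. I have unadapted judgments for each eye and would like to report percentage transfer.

The ordinary transfer ratio suits this experiment. It can mislead when the surroundings change between adaptor and test, as when a field of inducing lines is followed by a bar on plain gray. That mismatch weakens the aftereffect in the numerator alone. Your two displays share their line orientation, width, spacing, luminance and aperture in both eye conditions, so you need no extra background conditions.

1. Counterbalance the adapted eye and adaptor tilt, and interleave tests of the two eyes.
2. For each observer and condition, fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is test orientation, a is the slope and b is perceived vertical.
3. Subtract the tested eye's unadapted b from its adapted b. Reverse the sign for counterclockwise adaptors before averaging.
4. Calculate transfer as 100 × other-eye aftereffect / same-eye aftereffect.

Report both aftereffects in degrees as well, with confidence intervals, because a small denominator makes the percentage unstable. You can then read the result as interocular transfer in the usual way.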